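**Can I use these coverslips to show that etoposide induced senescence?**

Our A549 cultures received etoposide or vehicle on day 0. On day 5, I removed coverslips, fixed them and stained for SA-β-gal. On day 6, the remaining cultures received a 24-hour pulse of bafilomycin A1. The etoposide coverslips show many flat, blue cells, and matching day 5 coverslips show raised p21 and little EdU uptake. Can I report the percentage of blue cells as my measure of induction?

**Best answer**

A hasty count of blue cells would underestimate senescence in samples taken after bafilomycin, which can suppress this lysosomal stain even a week after washout. Those samples would need scoring by DNA content, size and arrest markers.

Your coverslips were fixed the day before the inhibitor was added, so it cannot have affected them. Go ahead as usual. Count blind with one staining threshold, divide blue cells by total cells, and compare etoposide with vehicle across replicates. Present the p21 and EdU images as supporting evidence.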